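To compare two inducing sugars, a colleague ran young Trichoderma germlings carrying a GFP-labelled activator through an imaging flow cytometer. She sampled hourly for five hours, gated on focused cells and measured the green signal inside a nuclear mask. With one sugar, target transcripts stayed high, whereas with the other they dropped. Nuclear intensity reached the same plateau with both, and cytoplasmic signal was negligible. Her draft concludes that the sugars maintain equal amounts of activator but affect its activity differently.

The conclusion is premature. A cytometer counts light from intact fusion and leftover GFP alike. The tag withstands proteolysis and may remain nuclear, so one sugar could be depleting the activator without dimming the nuclei or brightening the cytoplasm.

She should freeze part of every sample she measures and run an anti-GFP Western blot, resolving full-length fusion from the 27 kDa tag. If the intact share of the signal drops, she should compare loading-normalized full-length bands, using nuclear extracts for nuclear claims. For now, she has shown only equal nuclear fluorescence.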